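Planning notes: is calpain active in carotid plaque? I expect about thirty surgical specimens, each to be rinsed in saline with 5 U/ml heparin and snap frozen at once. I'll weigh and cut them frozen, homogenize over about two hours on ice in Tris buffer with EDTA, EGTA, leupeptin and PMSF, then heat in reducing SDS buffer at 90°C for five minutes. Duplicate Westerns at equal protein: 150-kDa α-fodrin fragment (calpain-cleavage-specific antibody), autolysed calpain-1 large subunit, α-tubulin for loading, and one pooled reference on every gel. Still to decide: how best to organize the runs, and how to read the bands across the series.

Your two-hour homogenization deserves a look, because plaque mineral can consume chelator and supply calcium. Creating false bands would require calpain to escape the chelators, leupeptin and the cold together, which is unlikely with ample buffer. Add leupeptin and PMSF fresh. The brief saline rinse adds no calcium, its dilute heparin should not generate these fragments, and heating in SDS ends the reaction.

Tubulin is itself a calpain substrate, and it also varies with cellularity, while plasma and matrix proteins contribute to your equal load. This could distort ratios in necrotic specimens, but it cannot create a cleavage-specific band, and a total-protein stain will reveal any mismatch.

The plan is sound. Homogenize in small batches with matched timing and buffer-to-tissue ratio, and freeze single-use aliquots. Six gels of ten specimens will cover your duplicates, with each pair split across gels and clinical groups mixed. Use a dilution series of the pool to establish the linear range, then express each loading-corrected band relative to that gel's reference. Read the 150-kDa fragment together with autolysed calpain-1, at about 76–78 kDa, ideally as a fraction of total calpain-1. Agreement supports calpain activity in the plaque before freezing, while the fragment alone could reflect calpain-2 or earlier cleavage.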